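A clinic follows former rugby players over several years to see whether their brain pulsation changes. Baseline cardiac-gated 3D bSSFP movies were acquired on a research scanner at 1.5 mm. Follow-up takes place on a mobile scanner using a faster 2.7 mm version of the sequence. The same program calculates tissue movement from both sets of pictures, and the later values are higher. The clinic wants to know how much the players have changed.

**How do these measurements arise?**

The scanner combines many heartbeats into a movie of one cycle, in which tiny tissue shifts alter voxel brightness. Phase-based optical flow filters each frame to obtain local image phase φ, then fits displacement u to ∇φ·u ≈ Δφ within a smoothing window. Other brightness fluctuations can enter that fit too.

**Shouldn't the larger voxels hide movement, making the increase more convincing?**

No, they can exaggerate it. The estimate is effectively a ratio of temporal change to spatial gradient, which blur does not necessarily lower. Past about 1.8 mm, it can rise even when matrix dimensions and physical smoothing agree. Mixing of tissue with cerebrospinal fluid is the suspected, unconfirmed cause. Using players as their own controls does not help, because resolution changed with the visit.

**What should the clinic do?**

It should repeat follow-up at 1.5 mm, preferably on the original scanner, with baseline processing settings. To assess the mobile data, it should scan a volunteer twice per setup and compare the discrepancy with repeat variability. No validated conversion is available, so the increase remains unconfirmed meanwhile.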